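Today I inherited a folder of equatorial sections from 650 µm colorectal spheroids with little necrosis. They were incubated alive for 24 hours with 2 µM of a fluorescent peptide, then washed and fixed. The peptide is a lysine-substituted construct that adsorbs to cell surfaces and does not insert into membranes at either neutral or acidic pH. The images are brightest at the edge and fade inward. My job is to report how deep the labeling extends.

I should measure the inward decline and report an ordinary labeling depth. The spheroid size and daylong incubation did remind me of pH-low insertion peptide variant 3, which under these conditions can give a moderate rim, a trough, and a much brighter core. But that reversal depends on acid-driven insertion, probably because inserted peptide is retained and builds up. This construct does not insert, so an acidic center cannot trap it that way. A fading profile is what I should expect.

I will outline each section, subtract background, and average intensity in 20 µm bands measured from the surface. After dividing by the outermost band, I will interpolate the depth at which the signal drops to one half. Each spheroid contributes one value, and I will summarize those values with their spread.

Since the samples were washed, the result describes peptide that reached a location and stayed adsorbed. The dark center tells me nothing about its pH, and I have no reason to search for a hidden inner peak.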